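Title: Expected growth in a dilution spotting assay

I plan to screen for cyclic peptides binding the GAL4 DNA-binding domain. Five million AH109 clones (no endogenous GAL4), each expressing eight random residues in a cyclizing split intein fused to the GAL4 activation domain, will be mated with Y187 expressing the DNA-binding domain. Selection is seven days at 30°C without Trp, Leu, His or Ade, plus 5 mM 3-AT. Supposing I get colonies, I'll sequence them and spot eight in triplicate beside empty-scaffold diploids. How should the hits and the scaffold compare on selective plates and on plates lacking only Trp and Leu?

I'll start with what each plate demands. Medium lacking only Trp and Leu selects for the two plasmids, whereas the selective medium also requires HIS3 and ADE2 expression. With no endogenous GAL4, that normally means recruiting the activation domain to the promoter-bound bait.

Could a peptide fusion activate the reporters by itself? It already carries an activation domain, so what it lacks is a way to reach the promoters. Eight residues would have to bind DNA, or another resident protein, well enough to drive two different promoters and overcome 5 mM 3-AT. A few among five million clones might manage that, but a folded bait protein is a more plausible target. The familiar problem of self-activation mainly concerns sequences fused to the DNA-binding domain, which here is bare. I wouldn't expect this to dominate, and retesting fresh transformants with and without the bait would identify exceptions.

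I also wonder about splicing, since a fully released ring could not recruit the activation domain. But lariat intermediates and unspliced fusions keep the peptide attached, and the screen would select whichever tethered form works. That leaves the binding of the free ring to be established later, without changing the spotting pattern.

I expect hits and scaffold to grow about equally across the dilutions on plates lacking only Trp and Leu. On selective plates, most or all of the eight hits should grow through several dilutions, to differing extents, while the scaffold shows nothing beyond perhaps a faint film in the densest spot.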